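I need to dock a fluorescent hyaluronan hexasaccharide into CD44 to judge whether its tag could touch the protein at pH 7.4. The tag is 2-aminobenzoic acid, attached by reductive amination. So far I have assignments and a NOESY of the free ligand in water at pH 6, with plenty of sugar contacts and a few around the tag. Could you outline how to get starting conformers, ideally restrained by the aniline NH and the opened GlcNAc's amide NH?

An NH gives NOEs only if its proton stays in place long enough to transfer magnetization to its neighbors. At pH 6 the aniline proton probably exchanges too quickly through protonation, so docking from your present data could confuse missing restraints with freedom of movement.

Get the linker data first, expecting to work near pH 9.4. Generic rates point to 7.5 or 8, but this amide can remain useful above 9. The evidence covers just one compound, so titrate yours from 6 to about 10 at the NOESY temperature, with small increments beyond 8.5. Record the NOESY where the poorer of the two linker signals is strongest.

Next, assign proton and carbon shifts at that pH and compare them with your pH 6 values. Close agreement justifies docking at 7.4. Large differences mean that your conformers may apply only in base.

Give known conformations to residues whose shifts match untagged hyaluronan. Fit the opened residue to its own NOEs and three-bond couplings as an ensemble, and dock every member before judging whether the tag reaches the protein.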